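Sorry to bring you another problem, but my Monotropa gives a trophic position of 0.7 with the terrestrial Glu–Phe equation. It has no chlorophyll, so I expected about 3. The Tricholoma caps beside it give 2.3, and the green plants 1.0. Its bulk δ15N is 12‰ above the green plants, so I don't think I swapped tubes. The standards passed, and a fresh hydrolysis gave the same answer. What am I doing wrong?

Probably nothing. Your checks suggest the measurement is real, and that the equation doesn't suit Monotropa. Getting 3 assumes it processes fungal nitrogen as an animal would, enriching Glu while barely changing Phe. Mycoheterotrophs tend to do the reverse. The fungus raises Glu and the plant then raises Phe, so their difference looks autotrophic. Your results put Glu minus Phe at about −10.7‰ in Monotropa and +1.5‰ in Tricholoma, so compare the two amino acids separately to see which moved.

1. If Phe is well above the fungus and Glu is much closer, as I'd expect, the likely though unproven cause is plant metabolism. Phenylalanine ammonia-lyase removes light Phe to make phenolics, enriching what remains, and needs no chlorophyll. Meanwhile, nitrogen recycled with little loss limits Glu enrichment.
2. If Glu is well below the fungus, the caps may not represent the nitrogen being transferred. Analyse mycorrhizal root tips, and confirm the partner by ITS sequencing.
3. If the Phe peak looks odd only in Monotropa, suspect coelution, which would survive both clean standards and a fresh hydrolysis. Check by GC-MS, and change the cleanup or column if needed.

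I'd report 0.7 as an apparent trophic position and plot Glu against Phe for all three groups. Fungal organic nitrogen uptake is supported if both are well above the neighbouring green plants, with Phe the more enriched relative to the fungus. Use bulk δ13C and your 12‰ nitrogen enrichment, which is typical of Monotropa, as further evidence for fungal feeding. Avoid adjusting beta to obtain 3, since that builds in the answer.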